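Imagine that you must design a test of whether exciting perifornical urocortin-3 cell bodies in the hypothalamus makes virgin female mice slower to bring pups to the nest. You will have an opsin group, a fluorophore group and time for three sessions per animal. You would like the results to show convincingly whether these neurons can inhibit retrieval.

1. The usual design records behaviour without light before adding stimulation. Why does it fail here?

A female whose first experience of pups is unstimulated remains a prompt retriever when the neurons are activated afterwards. The likely explanation is that she learns to parent in a way that activation can no longer overcome. An effective manipulation then appears to do nothing.

2. How should the three sessions be used?

Allow no pup contact beforehand, even to select good retrievers, and have the light working during the first encounter. One serviceable arrangement is ON, OFF, ON, evenly spaced at least a day apart, with roughly fifteen mice per group. Fluorophore animals receive exactly the same sequence and illumination.

3. The groups might look similar on the first day. What result would demonstrate suppression?

Controls should get better with every session, whereas opsin females should retrieve fewer pups, more slowly, in the third. An overall group effect may be absent. Treat latencies from non-retrievers as censored, complete all three sessions, and base your conclusion on the group-by-session interaction.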